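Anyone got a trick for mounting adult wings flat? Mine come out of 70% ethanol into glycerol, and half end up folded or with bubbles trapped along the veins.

Try getting the wings fully wetted and flat in something thin before they meet the mountant. Going straight from ethanol into glycerol causes swirling that folds them, and the viscous glycerol traps air. Rinse them in PBS with 0.1% Triton X-100 for five to ten minutes, then soak in 50% glycerol for about half an hour.

Handle each wing by the hinge and trim off any thorax, which props up the coverslip. Slide the wings into a thin smear of 80% glycerol, using about 15 to 20 µl for a 22 mm coverslip, and straighten them with a fine needle. Too much liquid lets them float and fold. Lower the coverslip slowly from one edge, leave a 10 to 20 g weight on it overnight, and seal with nail polish. A steel nut works well.

If the air is inside the veins, soak the wings overnight or give them a few minutes under gentle vacuum before mounting. Keep them wet throughout, as air gets in quickly once the ethanol evaporates.

For permanent slides, go through isopropanol into Euparal and leave them weighted at about 60°C overnight. Small bubbles usually disappear as it sets. If wings are crumpled before you start, let the flies age a day before collecting so the cuticle hardens.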